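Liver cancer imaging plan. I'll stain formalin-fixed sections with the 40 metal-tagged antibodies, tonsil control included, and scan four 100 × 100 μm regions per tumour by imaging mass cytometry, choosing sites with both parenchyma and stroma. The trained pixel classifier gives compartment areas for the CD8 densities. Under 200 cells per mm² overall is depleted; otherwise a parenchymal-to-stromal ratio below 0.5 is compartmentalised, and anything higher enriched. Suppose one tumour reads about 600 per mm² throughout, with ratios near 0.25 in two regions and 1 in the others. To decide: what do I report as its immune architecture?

Let's turn the densities back into cells. A region of 100 × 100 μm covers 0.01 mm², so 600 per mm² means about six CD8 cells per region, and about 24 in all. We then split each six between two compartments. With equal areas, one parenchymal cell and five stromal cells give a ratio of 0.2, while three and three give 1. Our two apparent architectures differ by the positions of two cells.

Suppose the tumour were uniform, with a true ratio of 0.5. We would see one or no parenchymal cells in about 35% of such regions, and three or more in about 32%. The observed pattern is just what chance would produce. If either compartment is only a sliver, things get worse, and choosing sites with both tissues doesn't fix the shortage of cells.

We might hope that errors cancel in the ratio. A shared staining efficiency would, but counting noise in the two compartments adds. Boundary errors don't cancel either, since a misassigned cell leaves one side and joins the other. Fields this small, chosen to contain both tissues, also sample mostly the interface, where parenchyma may be more infiltrated than it is deeper in. The tonsil checks staining but cannot check any of this.

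Pooling helps only partly. With equal areas, we'd have roughly eight parenchymal and sixteen stromal cells, giving a ratio near 0.5 with a rough 95% interval of 0.2 to 1.2. The overall density is firmer, at roughly 400 to 900 per mm².

We should report the tumour as not depleted in the sampled areas, with compartmentalised versus enriched unresolved. We have no evidence for a mixed architecture. To classify it, we should scan several regions of about 1 mm², each holding roughly 600 CD8 cells, or count CD8 across a whole adjacent section, then calculate the ratio from summed counts and compartment areas.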